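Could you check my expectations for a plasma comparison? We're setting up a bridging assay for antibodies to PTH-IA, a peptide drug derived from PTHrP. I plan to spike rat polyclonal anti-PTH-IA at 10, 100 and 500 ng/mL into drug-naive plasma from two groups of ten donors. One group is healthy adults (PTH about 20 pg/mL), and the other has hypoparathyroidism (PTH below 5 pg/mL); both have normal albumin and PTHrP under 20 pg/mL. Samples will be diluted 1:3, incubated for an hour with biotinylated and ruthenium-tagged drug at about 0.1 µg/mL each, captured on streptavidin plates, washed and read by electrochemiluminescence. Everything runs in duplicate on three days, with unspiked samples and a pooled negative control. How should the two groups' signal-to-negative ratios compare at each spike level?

The obvious difference between these plasmas is endogenous PTH, which, like PTHrP, might occupy cross-reactive antibody sites. To matter, it would have to fill an appreciable fraction of them. PTH at 20 pg/mL is roughly 2 pM, and PTHrP contributes at most a few pM. The lowest spike, 10 ng/mL, supplies roughly 130 pM of binding sites. Even complete binding would occupy only about 5%, and the PTH difference between groups less than 2%. Dilution preserves those proportions, while labelled drug at tens of nanomolar outnumbers the hormones by ten thousandfold or more. Masking is therefore negligible.

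The pooled negative provides a common denominator, so it cancels between groups, although donor-specific matrix effects do not. Calcium and phosphate may differ, but modest changes in diluted plasma should scarcely affect antibody binding or a washed readout. Albumin is normal in both groups, and the unspiked samples will reveal any background offset.

The two groups should give essentially the same signal-to-negative ratios at 10, 100 and 500 ng/mL, within ordinary donor and assay variation. Ratios should rise with concentration in both, with no hook expected because labelled drug remains in excess. The 10 ng/mL spike will lie closest to background, without a systematic advantage for either group.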